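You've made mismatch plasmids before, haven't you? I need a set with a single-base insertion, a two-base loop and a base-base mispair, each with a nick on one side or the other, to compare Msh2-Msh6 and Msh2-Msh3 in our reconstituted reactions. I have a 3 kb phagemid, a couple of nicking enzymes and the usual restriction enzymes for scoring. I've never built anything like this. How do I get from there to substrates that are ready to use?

I haven't worked at a bench, but I'd use the established oligo replacement method, which lets one vector supply all six substrates. You nick one strand twice, swap the intervening piece for a mismatched oligo, ligate, and then add the directing nick.

First clone in a cassette with two sites for one nicking enzyme, 30–40 bases apart on the same strand. Design each oligo to disrupt a unique restriction site that repair will restore. Make two versions of the vector, with a single site for your second nickase about 150–300 bp either 5′ or 3′ of the mismatch, on the replaced strand. Check the backbone for unwanted sites.

Nick 50–100 µg of plasmid until no supercoil remains. Add a 50-fold molar excess of 5′-phosphorylated, PAGE-purified oligo, heat to 80°C for five minutes and cool slowly. Ligate overnight at 16°C with T4 ligase and ATP. Digest with the scoring enzyme to linearise parental plasmid, then remove linear and nicked DNA with T5 exonuclease. Clean up, cut with the second nickase and purify again. Budget for roughly 10–30% recovery, and pilot one substrate at 10 µg.

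Before scaling up, check on an ethidium gel whether the scoring enzyme nicks each closed heteroduplex. PstI nicks the insertion-free strand of a site carrying an extra T, so T5 would then destroy your substrate. If yours is nicked, try another site or mispair.

If parental background is high, first remove the released strand with excess complementary oligo and purify the gapped plasmid before annealing. If your nickases don't suit the vector, rescue single-stranded phagemid with helper phage, extend the mismatched oligo with T4 DNA polymerase, ligate and purify the closed circles.

Finished substrates should run as open circles and show under about 2% cutting at the scoring site. Make a homoduplex alongside as your fully cut control, and start with about 100 ng per reaction.

Use G-T as the mispair and keep the flanking sequence constant. Expect Msh2-Msh6 to favour G-T, both complexes to act on the insertions, and Msh2-Msh3 to do relatively better on the two-base loop. Your 3′ substrates will also need Mlh1-Pms1 (MLH1-PMS2 in humans), PCNA and RFC for incision. An incision opposite a scoring enzyme nick can mimic repair, so measure each substrate's background by omitting only polymerase.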